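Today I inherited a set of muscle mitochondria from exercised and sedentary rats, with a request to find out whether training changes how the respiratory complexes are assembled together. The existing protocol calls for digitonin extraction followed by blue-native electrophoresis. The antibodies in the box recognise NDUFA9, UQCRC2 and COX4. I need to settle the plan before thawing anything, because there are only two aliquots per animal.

Is there any reason to drop the Coomassie? There would be if I had to score ATP synthase assembly. The dye can knock F1 off Fo, making finished enzyme look unfinished, and for that question I would use high-resolution clear-native PAGE. But these antibodies report Complexes I, III and IV in digitonin extracts. I am measuring respiratory supercomplexes, and no F1 signal enters my calculation. The existing blue-native protocol is appropriate.

My main concern is keeping the digitonin-to-protein ratio constant, since solubilisation affects which associations survive. I will assay protein first, extract on ice, clear the extracts and add G-250 as usual. Exercised and sedentary samples will sit side by side on each cold gradient gel.

After transfer, I will identify supercomplexes from the positions where the different subunits migrate together. For each antibody, I will divide the signal in supercomplexes by the total in that lane, using exposures below saturation. Then I can compare those approximate fractions between groups, counting each rat as one replicate.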